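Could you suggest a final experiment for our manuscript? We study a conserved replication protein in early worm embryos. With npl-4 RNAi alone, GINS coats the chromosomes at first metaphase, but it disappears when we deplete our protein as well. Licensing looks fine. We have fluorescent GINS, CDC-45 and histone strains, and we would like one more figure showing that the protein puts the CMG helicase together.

Use that figure to test the claim, since your metaphase result fits an activator equally well. SLD-2 depletion, for example, leaves little mitotic CMG even though GINS is recruited in S phase.

Deplete your protein alone in the GINS and histone strain. Alongside it, run untreated worms, cdc-45 RNAi for defective assembly, and an mcm-10 deletion for delayed activation. Above all, start filming the female pronucleus as meiosis II ends, because the informative period is over by pronuclear migration. Either defect prolongs chromosome condensation, which lets you see bound GINS above the soluble pool.

Measure the time to decondensation and the chromosome-to-nucleoplasm GINS ratio, taking cutoffs from the controls. A delay with no chromosomal GINS supports your assembly model, as long as nuclear GINS is normal. A delay with persistent GINS suggests an activation role. In that case, confirm that CDC-45 is bound, and look for reduced early EdU incorporation and scarce RPA foci.

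Even if assembly does fail, word the paper carefully, because this experiment cannot exclude an additional role in activation.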